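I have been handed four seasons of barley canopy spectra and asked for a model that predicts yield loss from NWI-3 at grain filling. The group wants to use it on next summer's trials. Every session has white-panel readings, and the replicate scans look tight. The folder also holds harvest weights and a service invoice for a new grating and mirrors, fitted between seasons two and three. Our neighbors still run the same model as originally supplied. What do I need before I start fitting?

Most people would pool all four seasons, trusting the panel to make them comparable. But silicon responds weakly at 970 nm, where stray light and leftover dark signal can survive referencing. New optics could shift the index, and my model would learn that shift as drought. A 2% error in R970/R880 means about 0.01. Evidence on actual offsets is thin, so I must measure ours.

I'll borrow the neighbors' unit, confirm that it matches our old build, and note that it is only a stand-in. Both instruments must read the same wet and dry plots simultaneously, with matching height, field of view, panel and smoothing.

Then I'll plot d = NWI(current) − NWI(old) against each pair's mean. If it is flat, I'll add mean d to seasons one and two. If it slopes, I'll convert them by Deming regression. Fresh plots on another day should give corrected differences centered on zero, and the calibration uncertainty goes into my predictions.

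If the loan falls through, I'll keep to comparisons within sessions.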